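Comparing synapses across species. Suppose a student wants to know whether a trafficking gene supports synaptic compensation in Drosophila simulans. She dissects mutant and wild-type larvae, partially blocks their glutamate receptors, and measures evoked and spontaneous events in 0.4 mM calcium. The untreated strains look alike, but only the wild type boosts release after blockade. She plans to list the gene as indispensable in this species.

That label requires a test near physiological calcium. In D. melanogaster, disrupting one endosomal pathway, even solely in muscle, abolishes compensation in low calcium while sparing it at 1.5 mM. Other species must be checked individually. She should therefore repeat every group at 1.5 mM, using voltage clamp and constant magnesium, and ask whether blockade raises the ratio of mean evoked to mean miniature current. If so, she should block at 0.3 mM and measure immediately upon transfer to 1.5 mM. Complete compensation suggests that the process started normally and only its expression failed.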